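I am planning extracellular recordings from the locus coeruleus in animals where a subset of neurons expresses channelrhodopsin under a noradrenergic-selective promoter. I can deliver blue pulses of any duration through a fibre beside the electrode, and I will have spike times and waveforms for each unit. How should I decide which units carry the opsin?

Let long pulses decide. Deliver ten to twenty 1 s pulses, 15–20 s apart, and tag units whose counts consistently exceed the preceding second (paired permutation test, p < 0.01) with unchanged waveforms. Keep them however poorly they follow brief flashes. Latency and jitter mostly reflect photocurrent size, so conventional timing cutoffs sacrifice around a third to a half of responsive cells. Indirect excitation is unlikely, since these neurons seem to suppress their neighbours. Experience differs among laboratories, so confirm that expression is exclusively noradrenergic and check important units by antidromic collision.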